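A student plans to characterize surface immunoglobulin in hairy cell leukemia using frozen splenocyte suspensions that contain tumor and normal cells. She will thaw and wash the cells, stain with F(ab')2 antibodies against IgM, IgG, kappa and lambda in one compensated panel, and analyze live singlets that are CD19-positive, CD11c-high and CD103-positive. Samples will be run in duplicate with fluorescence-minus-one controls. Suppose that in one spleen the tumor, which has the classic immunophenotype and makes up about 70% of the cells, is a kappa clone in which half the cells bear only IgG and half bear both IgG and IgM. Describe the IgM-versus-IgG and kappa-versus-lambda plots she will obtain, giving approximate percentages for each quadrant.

On the IgM-versus-IgG plot, about 50% of gated cells will be IgG-positive and IgM-negative, and about 50% will be positive for both. The IgM-only and double-negative quadrants will each be close to 0%. On the kappa-versus-lambda plot, nearly 100% will be kappa-positive and lambda-negative, with close to 0% in each of the lambda-only, double-positive and double-negative quadrants. In practice, a percent or two of stray events may fall in the otherwise empty quadrants.

These percentages refer to the gated cells. The tumor makes up 70% of the suspension, but the gate removes nearly everything else, so its two subsets appear as 50% each rather than 35% each. Both belong to one kappa clone, so they separate by heavy chain and merge into one population by light chain.

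Normal splenic B cells could in principle enter the gate and contribute IgM-only or lambda-positive events that would be mistaken for tumor. To matter, they would have to be numerous and also share the combination of bright CD11c and CD103. Some normal B cells express CD11c, but very few have both features, while CD103-positive T cells and CD11c-high myeloid cells are excluded by the CD19 requirement. As a rough and generous estimate, if all of the remaining 30% were B cells and 2% of them passed the gate, they would contribute 0.6 cells for every 70 tumor cells, or less than 1% of gated events. That would not visibly change either plot.

The singlet gate keeps cell pairs from masquerading as double-positive cells, F(ab')2 reagents avoid binding through Fc receptors, and compensation with fluorescence-minus-one controls places the quadrant boundaries. She will therefore see a single kappa-restricted tumor divided about equally into IgG-only and IgG-plus-IgM cells.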